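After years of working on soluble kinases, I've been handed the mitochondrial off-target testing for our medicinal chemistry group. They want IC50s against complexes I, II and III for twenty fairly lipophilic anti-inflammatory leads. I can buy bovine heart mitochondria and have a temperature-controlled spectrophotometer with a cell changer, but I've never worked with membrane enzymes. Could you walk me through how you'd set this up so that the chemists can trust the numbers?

I'd run three separate assays on freeze-thawed mitochondria in phosphate buffer, pH 7.4, at 30°C:

- For complex I, follow 100 µM NADH at 340 nm with 60 µM Q1, subtracting the rotenone-insensitive rate.
- For II, preincubate with 20 mM succinate, then follow 60 µM DCPIP at 600 nm with 50 µM Q1, subtracting a malonate blank.
- For III, follow 50 µM cytochrome c at 550 nm with 50 µM decylubiquinol and 0.5 mM cyanide, subtracting an antimycin blank.

Added quinones compete with quinone-site inhibitors and inflate IC50s, so also run succinate:cytochrome c reductase (II+III) without any, matching activity between batches. Much weaker inhibition with glycerol-3-phosphate as substrate points to II, though that rate may be low in heart.

Membranes soak up lipophilic compounds, so fix protein within each assay's linear range (try 5 to 30 µg/mL). Hold DMSO at 1%, watch for precipitation, and omit your usual Triton, which inhibits complex I. Screen at 1 and 10 µM, then titrate hits on three days alongside reference inhibitors.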